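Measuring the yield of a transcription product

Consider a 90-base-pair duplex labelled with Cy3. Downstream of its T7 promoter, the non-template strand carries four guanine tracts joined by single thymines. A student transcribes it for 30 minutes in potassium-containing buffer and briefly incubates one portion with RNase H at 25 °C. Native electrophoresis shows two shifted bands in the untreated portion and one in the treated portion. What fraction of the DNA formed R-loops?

It is tempting to treat the remaining band as background. However, the faster species is typically an R-loop whose displaced strand has folded into a G-quadruplex. With single-nucleotide loops, it is both abundant and hard to digest. Subtraction then understates the yield by the survivor's entire share of the lane. The proper calculation uses only the untreated portion:

R-loop % = 100 × (faster band + slower band) / total lane DNA signal.

Identity is established independently of the nuclease. Neither band should form when ITP and GMP replace GTP, because inosine destabilises the hybrid. With 7-deaza-GTP and GMP, only the slower band should be missing, as it depends on a quadruplex shared between DNA and RNA. Finally, both should migrate well behind a quadruplex-only marker, made by slowly cooling untranscribed DNA in KCl and PEG-200. A band failing these tests needs further evidence.

Resistance has not been seen uniformly across laboratories. The student should therefore check this template and enzyme with timed digests at 25 °C and 37 °C.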